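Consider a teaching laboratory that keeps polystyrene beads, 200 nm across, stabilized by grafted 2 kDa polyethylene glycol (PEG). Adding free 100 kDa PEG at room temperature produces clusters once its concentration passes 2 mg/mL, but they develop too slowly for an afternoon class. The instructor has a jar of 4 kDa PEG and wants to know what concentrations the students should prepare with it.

On such grafted beads, short PEG (2–8 kDa) needs roughly 40–50 times the mass concentration of 100 kDa PEG to cause flocculation. Hard-sphere and overlap scaling predict far less, so doses based on them would probably leave every tube dispersed. Multiply the known onset directly: 2 mg/mL becomes 80–100 mg/mL. Prepare a 300 mg/mL stock, test final concentrations from 40 to 150 mg/mL alongside a blank, and watch for rapid separation and settling. Evidence for the factor is limited to one particle type, so locate the threshold before class.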